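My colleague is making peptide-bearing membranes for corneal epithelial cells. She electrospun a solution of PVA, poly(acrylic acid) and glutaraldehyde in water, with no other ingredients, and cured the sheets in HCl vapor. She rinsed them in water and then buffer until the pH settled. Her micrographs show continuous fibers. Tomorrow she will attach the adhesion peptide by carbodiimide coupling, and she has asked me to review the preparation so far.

Continuous fibers and a steady rinse pH arise when curing has made the PVA insoluble and washing has removed the acid. Those signs can hide a loss when peptide is blended into the spinning solution, because it leaches out unless the first soak is 1 M NaOH for about 12 hours. Her fibers, however, contained no peptide when she rinsed them, so there was none to lose. Washing with water was appropriate, and she needs no alkali soak. She should couple the peptide as planned, rinse away the reagents and run her usual attachment assay.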